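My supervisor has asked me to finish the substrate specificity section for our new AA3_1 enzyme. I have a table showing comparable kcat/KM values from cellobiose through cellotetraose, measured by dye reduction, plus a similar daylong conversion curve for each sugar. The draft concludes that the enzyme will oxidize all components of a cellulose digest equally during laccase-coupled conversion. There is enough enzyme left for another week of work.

The conclusion concerns a digest, yet none of our reactions contained more than one sugar. A chain-length preference could stay hidden in both the constants and the separate curves. I need to combine the sugars equally in the laccase-coupled system, hold enzyme per reducing end constant, and quantify each sugar and acid before conversion finishes. Then I can compare ln(1 − fA)/ln(1 − fB), using fractional conversions f, with our efficiency ratios. Meanwhile, I will write that the individual efficiencies are similar, but longer chains may still be consumed first.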